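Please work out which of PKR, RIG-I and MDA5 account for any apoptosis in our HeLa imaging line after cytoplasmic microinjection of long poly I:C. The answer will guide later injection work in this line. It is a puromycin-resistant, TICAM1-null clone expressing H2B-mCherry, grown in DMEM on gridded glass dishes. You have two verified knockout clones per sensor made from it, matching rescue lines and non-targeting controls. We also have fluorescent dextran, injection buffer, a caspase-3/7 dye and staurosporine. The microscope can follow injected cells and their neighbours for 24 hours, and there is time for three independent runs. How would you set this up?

A cell that dies after injection might be responding to the RNA, the needle or the imaging. Buffer with dextran will reveal needle damage, and distant uninjected cells will reveal phototoxicity. Leaked poly I:C could reach TLR3, but that route needs TICAM1, so I can dismiss it. Puromycin resistance might have complicated making the knockouts, but they are already verified, and two clones plus rescue should expose clonal quirks. Staurosporine will show whether a surviving line can still activate caspases.

The harder outcome to read would be death continuing in every knockout. That could mean the sensors cover for each other, or that another route is responsible, plausibly OAS and RNase L, which long poly I:C also activates. Single knockouts can't separate those explanations, so I couldn't call a sensor uninvolved just because losing it changed nothing. An excessive dose would make this ambiguity more likely by hiding partial protection, and I don't know where this line saturates.

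I'll first titrate poly I:C in the non-targeting cells and choose a dose giving roughly half to two-thirds apoptosis, stopping if no practical dose exceeds buffer. Then, in each of three runs, I'll inject about 100 cells per line with poly I:C and dextran, and as many with buffer and dextran in separate dishes, with line identities coded, order randomised and staurosporine dishes alongside. Using the grid, I'll follow cells with cytoplasmic dextran and their neighbours every 20 minutes for 24 hours, excluding immediate ruptures and scoring caspase signal together with chromatin condensation. I'll compare the extent and timing of death above buffer, treating runs as replicates and neighbours separately. A sensor counts as contributing when both knockouts are protected and rescue restores death, and any apoptosis left unexplained I'll report as unassigned.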